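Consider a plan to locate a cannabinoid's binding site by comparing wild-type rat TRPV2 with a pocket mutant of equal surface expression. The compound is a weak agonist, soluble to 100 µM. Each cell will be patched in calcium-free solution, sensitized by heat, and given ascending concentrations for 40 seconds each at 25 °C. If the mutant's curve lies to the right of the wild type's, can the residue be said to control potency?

The comparison gives two systems the same amount of time and assumes that both have come to rest. Equal time does not guarantee equal progress. Of two processes heading for the same endpoint, the slower looks weaker to anyone who measures early.

Even wild-type rat TRPV2, once sensitized, can remain well below its final cannabinoid current after minutes at 25 °C. What limits the rate has not been identified. Both sets of currents are thus liable to be underestimated, and a mutation that merely slowed activation could displace the curve. The residue would be credited with an effect on steady-state potency that it might not have.

Because sensitization by itself can leave the response too slow, the experiment should join it to recording in the warm. Take one cell per coverslip, hold it at −70 mV in agonist-free solution, and heat it once to about 60 °C at 5 °C/s. Then keep it at 42 °C, which is subthreshold for the wild type. Mutations can change both the heat threshold and the standing current at 42 °C, so check these for each construct. Apply 10, 30, 60 and 100 µM, allowing each current to stabilize, and subtract the primed baseline. Compare the apparent EC50 values only if both curves level off within the soluble range.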